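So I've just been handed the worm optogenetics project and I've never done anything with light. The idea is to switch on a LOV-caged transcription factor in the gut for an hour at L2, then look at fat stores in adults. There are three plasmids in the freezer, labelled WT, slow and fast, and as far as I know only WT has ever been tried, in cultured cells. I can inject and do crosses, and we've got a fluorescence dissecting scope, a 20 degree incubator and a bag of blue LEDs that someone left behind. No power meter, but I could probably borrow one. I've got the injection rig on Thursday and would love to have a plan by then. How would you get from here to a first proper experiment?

I'd start with WT and a fluorescent reporter, and prove that light switches it on in the gut before measuring fat.

- Before Thursday, check the maps and sequence the plasmids. A cell culture construct will need a gut promoter such as ges-1 and a worm 3' UTR, plus a reporter carrying the factor's binding sites. If these aren't ready, use Thursday for practice.
- Inject 20 to 30 adults with about 10 ng/µl factor, 25 ng/µl red reporter and a co-injection marker, with filler DNA to 100 ng/µl. Keep three independent lines in foil, and handle them under red light.
- Borrow the meter and mount the LEDs to give about 1 mW/cm² at 450 to 470 nm. Check that the agar stays at 20 degrees. LOV uses the worm's own flavin, so you don't need retinal.
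- Illuminate L2s, about 20 hours after feeding arrested L1s, for an hour. Compare a few intensities with darkness, scoring the reporter 4 and 24 hours later. Gut granules autofluoresce, so include nontransgenic worms.
- If induction is weak, try slow, which may need less light. If WT leaks, inject less DNA, or try fast if stray light is responsible. Either mutation can itself make the switch leaky or unresponsive. That varies between constructs, so compare each with WT, dark and lit, before relying on it.

For the proper experiment, compare lit and dark worms, with and without the factor. Stain stage-matched day-one adults with Oil Red O, scoring about 30 per group blind in three repeats. Allow roughly six weeks.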